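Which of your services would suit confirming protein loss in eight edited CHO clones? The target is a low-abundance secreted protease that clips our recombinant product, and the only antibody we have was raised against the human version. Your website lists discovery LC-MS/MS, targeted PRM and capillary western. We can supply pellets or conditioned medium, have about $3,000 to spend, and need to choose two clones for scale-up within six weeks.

Targeted PRM on conditioned medium is the best fit. It measures the hamster protease's own peptides, with better sensitivity than discovery LC-MS/MS, which could miss it even in parental cells. Capillary western is only worthwhile if your antibody demonstrably recognises the CHO protein.

I'd stage the work like this:

- Send parental medium first, with the protease sequence and edit positions, to establish detection of two or three unique peptides, including one downstream of the edit and ideally one in the catalytic domain.
- Collect all eight clones and the parent at matched density and above 90% viability. Around 10 mL of clarified, serum-free medium each, frozen at minus 80, is a sensible start. Keep pellets as a fallback.
- Tell us the product titre, since abundant product can mask the protease and may need depleting.

Request a quote covering the pilot and nine samples, with results by week four, as we'd need to confirm price and timing. If $3,000 is tight, submit only the four best clones by genotype. Heavy peptide standards strengthen a negative result but can take weeks to arrive.

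Meanwhile, incubate your product in each clone's medium at 37°C for several days and measure clipping against parental and fresh medium. Choose two clones with all alleles disrupted, no detectable protease, minimal clipping, and good growth and titre. If PRM can't detect the parental protease, genotype and clipping can carry the decision.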